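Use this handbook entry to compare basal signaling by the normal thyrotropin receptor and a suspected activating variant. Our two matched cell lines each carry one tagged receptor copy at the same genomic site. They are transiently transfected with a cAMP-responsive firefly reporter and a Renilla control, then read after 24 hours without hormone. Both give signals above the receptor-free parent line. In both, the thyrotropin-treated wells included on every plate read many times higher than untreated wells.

Early harvests and plasmid dilutions are needed when overexpressed variants exhaust a reporter's range and so appear equal. In these lines, hormone raises the 24-hour signal far beyond the basal level, which places the basal readings well below the ceiling. Follow the ordinary schedule.

1. Seed both receptor lines and the parent at equal density, because crowding affects transfection and signaling.
2. Transfect them from one master mix, so that all receive the same reporter proportions. Keep the hormone-treated wells as the routine positive control.
3. Lyse at 24 hours, which gives modest basal signals time to become easily measurable.
4. Divide firefly by Renilla to correct for delivery, then divide by the untreated parent's value to obtain fold induction.
5. Divide the variant's basal induction by the normal receptor's, and repeat on at least three days to capture variation between runs.
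6. Compare receptor abundance by immunoblot, since equal gene copy number does not guarantee equal protein.
7. Record the ratio with its uncertainty and harvest time. Given equal abundance, a precise ratio near one indicates similar basal activity in this assay.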